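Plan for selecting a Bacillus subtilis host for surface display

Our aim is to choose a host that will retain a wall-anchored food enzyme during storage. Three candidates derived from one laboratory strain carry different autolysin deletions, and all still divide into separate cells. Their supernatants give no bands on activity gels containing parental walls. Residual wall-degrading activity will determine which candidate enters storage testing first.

The usual first move would be to repeat the gels with commercial Micrococcus cells. However, foreign walls may suit an enzyme poorly, while parental walls may stay intact despite cutting. Either could make all three hosts look inactive.

We will instead weaken the substrate in their shared background.

1. We will select a class A penicillin-binding protein mutant whose muropeptides confirm reduced cross-linking.
2. Its exponential cells will be washed, autoclaved and cast at 0.2% weight/volume, both with and without trichloroacetic acid stripping and rewashing. Stripping can erase one activity while enhancing another. Parental cells will receive identical treatment.
3. Equal amounts of each host's extract and supernatant will be run beside parental samples.
4. Gels will renature at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton before methylene blue staining. We will allow 72 hours for detection and about 36 for comparing strengths.

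Hosts will be provisionally ranked using both weakened substrates. Evidence for the benefit comes from only one species, so we will check it against the parental gels. Even a host without bands will require storage testing.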